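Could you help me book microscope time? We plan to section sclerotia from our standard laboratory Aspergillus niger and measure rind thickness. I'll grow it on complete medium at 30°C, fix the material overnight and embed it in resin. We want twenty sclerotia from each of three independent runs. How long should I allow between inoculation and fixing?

Your schedule assumes that an optional developmental programme will start by itself in a well-fed organism. When such a programme depends on a cue, comfortable conditions can delay it or hide it altogether. Syrian hamsters kept cold on short days take months to hibernate if food is plentiful, because shortage is a strong trigger, so a brief study may see no torpor.

Your complete medium is the full food hopper, except that waiting is unlikely to rescue you. This strain makes essentially no sclerotia on ordinary plates, and you would reach your booking with nothing to cut.

An effective trigger here is the detergent Triton X-100, for unknown reasons. It fails in complete and minimal media, so pour separate malt extract agar with 10 mL Triton per litre (1% v/v). Spread 25–100 conidia per 9 cm plate and grow at 30°C. Plan to collect from the colony margins on day 6, keeping spare plates until day 14 in case development is slow. Yields vary, so run one pilot to decide how many plates you need, and describe the material as Triton-induced. Then book the microscope for six days after inoculation plus your processing time.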